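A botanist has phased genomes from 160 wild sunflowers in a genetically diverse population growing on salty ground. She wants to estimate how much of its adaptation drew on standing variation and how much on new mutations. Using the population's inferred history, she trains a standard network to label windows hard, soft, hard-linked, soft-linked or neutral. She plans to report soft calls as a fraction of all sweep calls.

Question 1. Suppose some favored alleles are still spreading. Where do they enter her fraction?

Many never enter it. One might guess that an incomplete hard sweep would count as soft because diversity survives. However, a network taught only completed sweeps mostly calls it linked, even with the selected site centered. One abundant haplotype among assorted others looks like what recombination leaves beside a fixed sweep. Incomplete soft sweeps, meanwhile, are often called neutral. Her fraction thus omits much ongoing adaptation, and the losses need not cancel.

Question 2. How should she obtain better counts?

The essential move is to train on nine classes, joining partial hard, partial soft and a linked class for each to the original five. About 2,000 simulations per class under the sunflowers' history is a reasonable beginning. She should use 11 subwindows, with the sweep in the middle for selected classes and in a random side position for linked ones. Partial sweeps take final frequencies from a uniform distribution on 0.20 to 0.99, and soft sweeps start no higher than 0.20.

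After copying her data's missingness and estimated mispolarization into the simulations, she calculates diversity, frequency-spectrum and linkage statistics alongside iHS and SAFE summaries. She normalizes each across subwindows, arranges related statistics in adjacent rows, and trains a convolutional network.

Question 3. What must she establish before reporting the fraction?

Findings differ between laboratories, so she needs her own held-out confusion matrix, with every type and position distinct, compared against the five-class model's. Most partial hard sweeps should be regained at little cost to the original classes, but perhaps only half of partial soft sweeps will be correctly labeled. She can then divide completed plus partial soft sweeps by all sweeps, counting adjacent calls once, and show how unequal recovery and false positives shift that value. She should also note that introgression and balancing selection can mimic partial sweeps, and that softness is an imperfect proxy for standing variation.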